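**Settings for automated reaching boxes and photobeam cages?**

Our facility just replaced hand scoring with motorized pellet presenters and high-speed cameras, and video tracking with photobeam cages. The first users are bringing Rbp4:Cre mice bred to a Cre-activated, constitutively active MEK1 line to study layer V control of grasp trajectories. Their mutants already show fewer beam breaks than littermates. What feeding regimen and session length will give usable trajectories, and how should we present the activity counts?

The standard recipe is to keep mice near 90% of free-feeding weight and collect long sessions, but even that modest restriction can sicken or kill this genotype. Rbp4:Cre has activity in the liver, and turning on MEK1 there enlarges the organ. A weight cutoff may therefore miss an animal that is wasting. Exactly why they die, and how commonly, is unsettled.

Here is what I would run instead.

1. Ask the users for a few mutants and littermates of testing age. Look for recombination in liver, and compare liver mass divided by body mass.
2. Introduce the sucrose rewards in their cages at least a week early. Spend two days habituating them to the boxes and another two shaping.
3. Above all, withhold chow for only 2-4 hours, then record for 5 minutes, once a day. Food stays available at all other times, and controls follow the same timetable. You'll collect fewer trajectories, but from motivated mice.
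4. Trial the two-hour fast on your hardware, and lengthen it within the range only when well animals underperform. Females and training beyond about five days need their own pilots.
5. Look over each mouse's condition daily. At signs of sickness, discontinue fasting and involve your vet. Have any dead animal necropsied.
6. Include mice that make 20 or more shaping reaches. Alongside kinematics, report successful grasps per attempt, plus attempts and exclusions by genotype. Verify that controls get better, and be wary of comparisons with lines fasted or tested for different durations.

Present the beam counts as decreased spontaneous activity, stating that liver pathology might contribute. That link hasn't been tested directly, but diseased livers can make mice move less with motor learning mostly intact, and littermate controls don't address it. Add rotarod testing and a second driver that includes layer V, such as Nex:Cre. Before crediting layer V itself, the users need expression limited to brain, for example from a locally injected Cre-dependent vector.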